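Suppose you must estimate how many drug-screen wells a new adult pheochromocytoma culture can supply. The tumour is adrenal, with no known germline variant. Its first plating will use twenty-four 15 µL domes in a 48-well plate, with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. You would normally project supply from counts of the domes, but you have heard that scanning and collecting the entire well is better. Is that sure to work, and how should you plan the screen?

Yes, it captures organoids that dome-only handling misses, because in these cultures they emerge outside the matrix. The size of the gain is unknown, so base the screen on what you actually recover.

1. Scan each well from wall to wall at 4× at plating and weekly, including the floor and the dome's depth. The first scan identifies aggregates to exclude, and later ones reveal the outside organoids, from about two weeks or later.
2. Feed two or three times a week, taking medium gently from a clear spot and inspecting it before disposal. Otherwise you may throw away part of your supply.
3. Log outside organoids, inside organoids and dense clusters separately, with a constant size threshold. Cells in the gel often contract into a cluster, and treating that as one more organoid muddles the inventory.
4. Allow five to nine weeks before first passage, so that the screen is not booked ahead of the culture.
5. Harvest by saving the medium, rinsing the floor and only then dissolving the dome. Rescan and retrieve any leftovers, since lifting the gel alone leaves outside growth behind.
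6. Keep the clusters as well as the organoids. They hold scattered chromaffin cells and express similar markers despite their different appearance.
7. Dissociate both with Accutase, adding collagenase if needed, then pool them and count viable cells. Structures vary in size, so cell number is the useful measure for seeding. Report it as cultured cells rather than tumour cells.
8. Calculate available assay wells as (viable cells recovered − cells reserved for culture and pipetting loss) ÷ cells needed per well, rounding down. Replate the culture reserve in domes with Y-27632, using 40% conditioned and 60% fresh medium.

Fit the number of drugs, doses, replicates and controls to that whole-well figure.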